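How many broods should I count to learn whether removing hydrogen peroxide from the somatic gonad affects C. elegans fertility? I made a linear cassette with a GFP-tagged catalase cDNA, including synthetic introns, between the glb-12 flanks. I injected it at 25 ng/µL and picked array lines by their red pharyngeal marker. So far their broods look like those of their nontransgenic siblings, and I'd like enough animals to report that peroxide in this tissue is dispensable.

Best answer: More broods won't help until you know that catalase is in the somatic gonad, and it probably isn't. Expression there from the glb-12 flanks depends on the gene's native introns. Your cassette has only synthetic ones, which do not provide that regulation. Normal fertility is just what an unexpressed enzyme would give, however bright the marker.

Keep the cassette and remake the lines. From genomic DNA, amplify and purify three short pieces spanning the first intron, the second and third together, and the fourth. Co-inject them at 2–6 ng/µL apiece with the cassette at 25 ng/µL and your marker, reducing any carrier accordingly. Give a catalytically inactive control the same pieces.

Next, look for the GFP tag in the somatic gonad of at least ten animals drawn from several lines. Use your old lines and a full genomic glb-12 reporter for comparison, since nobody has put a number on how well the fragments work. Green signal elsewhere doesn't count. Then estimate brood variability among mothers expressing in the right tissue, and set your sample size from that.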